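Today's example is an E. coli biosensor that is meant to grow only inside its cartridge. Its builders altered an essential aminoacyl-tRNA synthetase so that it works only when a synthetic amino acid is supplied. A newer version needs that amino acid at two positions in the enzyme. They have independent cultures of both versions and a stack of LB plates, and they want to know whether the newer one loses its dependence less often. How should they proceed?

Begin by asking whether a cell that escaped could survive on the test plate. There is a known case in which it may not. When containment rests on a wall precursor, such as D-alanine or diaminopimelate, LB can miss escapees, probably because their weak walls burst. For those strains you also plate on a protective medium containing sucrose and magnesium.

Now look at what fails in this biosensor. The synthetase charges tRNA, so withdrawing the supplement stalls translation. The cells are not being made to expand while short of wall material. The reason for protective plates is absent, and the builders can use their LB as planned.

First, wash each culture well, since leftover supplement allows growth that can be mistaken for escape.

Second, spread dilutions on supplemented LB to count viable cells, and spread known volumes of the same suspension on unsupplemented LB. Run both versions together. Plate enough cells for the claim you hope to make: supporting a frequency below one in a billion takes more than three billion cells, even if none grows.

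Third, incubate at 37°C and keep counting until the numbers level off, because escapees can be slow.

Fourth, restreak the colonies on unsupplemented LB and retain those that grow again.

Fifth, divide confirmed escapees by viable cells plated. When there are no colonies, three divided by the cells plated gives you a 95% upper bound.

Finally, report each frequency and the ratio between versions, with confidence intervals based on the independent cultures. If the interval for the ratio of new to old lies wholly below one, the newer version escapes less often under these conditions. How long it survives outside the cartridge is a separate measurement.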